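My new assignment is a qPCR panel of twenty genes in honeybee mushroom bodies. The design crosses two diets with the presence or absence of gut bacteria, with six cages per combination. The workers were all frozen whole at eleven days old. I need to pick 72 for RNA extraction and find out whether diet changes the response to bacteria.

Caged bees this old have separated into nurse-like and forager-like types, and mushroom body expression differs strongly between them. Using qPCR does not spare me, since one forager-rich combination could fake an interaction. Before picking my 72, I'll run cuticular extracts from a larger random sample through GC–MS and label hydrocarbon clusters using nurses and foragers from the source hives. Low weights and withered hypopharyngeal glands should support the forager calls. I'll even out types across all four combinations, unless the treatments drive type, in which case I'll pick randomly and show results before and after adjustment.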